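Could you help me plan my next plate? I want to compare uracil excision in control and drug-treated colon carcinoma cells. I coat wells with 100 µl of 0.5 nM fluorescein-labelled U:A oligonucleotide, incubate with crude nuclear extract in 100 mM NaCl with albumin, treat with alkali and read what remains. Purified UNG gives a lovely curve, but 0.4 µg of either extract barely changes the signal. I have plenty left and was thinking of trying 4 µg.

Add competitor DNA before you raise the load. Your extract brings DNA-binding proteins along with the glycosylase, and they probably cover the oligonucleotide because there is little else to bind. Under your conditions, going beyond about 0.5 µg is likely to reduce cleavage further, despite the salt and albumin. Purified UNG carries none of those proteins, so its curve cannot warn you.

First, make up every reaction, including the standards, with 1 µg/ml herring sperm DNA. Have it present before the extract touches the well. This is the change that should recover your activity.

That concentration suits your coating and salt. If you alter either, try a range of competitor concentrations with your largest amount of extract, and choose the smallest that gives maximal cleavage while leaving the UNG curve alone.

Next, reserve some wells to receive extract followed by excess UNG, ahead of the alkali step. They should lose as much label as UNG-treated wells that never saw extract. If they retain more, some substrate is probably still covered.

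For calibration, fit y = A·exp(−Bx) + C to the standards, with y as retained signal and x as activity. Calculate each unknown as x = −ln[(y − C)/A]/B, and rerun anything near the plateau with less extract.

Try 0.5, 1, 2 and 4 µg of both extracts, and compare treatments where activity rises in proportion to protein. If activity per microgram drops at the top, repeat the access test. If it is steady but small, a U:G substrate should be roughly five times faster.

Finally, confirm that a lesion-free oligonucleotide survives and that uracil glycosylase inhibitor removes most of the activity, as it should if UNG dominates in your cells.

The covering explanation is an inference, and the threshold is approximate. DNA carried over in your preparations could raise it, so let your own controls set the final load.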